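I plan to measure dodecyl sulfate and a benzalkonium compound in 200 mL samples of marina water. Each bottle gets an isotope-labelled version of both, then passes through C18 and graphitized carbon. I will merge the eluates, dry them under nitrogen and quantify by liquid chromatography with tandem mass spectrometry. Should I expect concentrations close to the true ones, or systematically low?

**Best answer:** Most people would worry about losses during drying, but your labelled compounds go in beforehand and correct for those.

Merging does bring potential interferents together, and a target's companions can silence its detection. Enzymes that detect a diatom sugar polymer, for instance, can fail in concentrated culture medium, possibly because other polymers are concentrated with it. With surfactants, pooled anionics depress cationic dye readings, probably by pairing with the cationics so that the dye cannot bind.

That failure requires a readout that depends on dye binding. Yours separates the compounds on a column and detects them by mass, and any suppression of ionisation is shared by the matching labelled standard.

Expect values close to the true ones, provided that they lie within your calibrated range. Merge the eluates and quantify from the analyte-to-label ratios as usual.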